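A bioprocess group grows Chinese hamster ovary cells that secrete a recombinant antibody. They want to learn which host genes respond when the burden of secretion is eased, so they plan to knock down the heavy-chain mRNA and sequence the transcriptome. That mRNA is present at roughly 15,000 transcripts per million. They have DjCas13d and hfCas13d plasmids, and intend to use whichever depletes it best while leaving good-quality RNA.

**1. Which decision matters most?**

Choose the enzyme by target abundance, which here means hfCas13d. This transcript is far inside the risky top 5%. Plentiful target activates plenty of Cas13d, which then cleaves unrelated RNAs. DjCas13d can alter hundreds of genes this way, whereas hfCas13d usually alters far fewer at comparable knockdown. If hfCas13d depletes poorly, change guides first.

**2. Why are good RNA quality and a non-targeting control insufficient?**

DjCas13d can distort mRNA levels with no visible rRNA damage. The control never activates the enzyme, so the distortion appears only in knockdown samples and resembles relief from secretion.

**3. What should the group verify?**

Findings vary between laboratories, and hamster cells need their own test. Co-express untargeted GFP and, after 24 to 48 hours, compute targeting signal divided by non-targeting signal for each enzyme. Values consistently under one suggest collateral cleavage, but normal values cannot exclude it. Sequence hfCas13d with both guides, look for reduced GFP or Cas13d reads, and confirm important genes without Cas13, since even hfCas13d may cut bystanders at this abundance.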